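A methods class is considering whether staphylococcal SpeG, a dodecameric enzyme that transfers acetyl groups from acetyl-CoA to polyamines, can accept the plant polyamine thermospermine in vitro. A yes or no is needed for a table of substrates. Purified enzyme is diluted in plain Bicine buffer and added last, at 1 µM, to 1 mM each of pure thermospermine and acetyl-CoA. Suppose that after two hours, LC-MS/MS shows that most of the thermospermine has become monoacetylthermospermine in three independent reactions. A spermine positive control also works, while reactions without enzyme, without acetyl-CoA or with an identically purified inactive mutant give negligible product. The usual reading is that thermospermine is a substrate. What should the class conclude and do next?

Before writing yes, let's ask whether that much monoacetylthermospermine could appear if SpeG did not accept thermospermine at all. The first candidate is plain chemistry. Acetyl-CoA is a thioester, and polyamines can attack it unaided at the mildly alkaline pH where Bicine is normally used. Two hours at millimolar concentrations gives them an opportunity, but the enzyme-free reaction had the same opportunity and made almost nothing, so that explanation goes.

Could another enzyme have come through the purification? I know that E. coli has its own SpeG, which would matter if it was the expression host. But a host contaminant should also accompany the identically purified inactive mutant, and that preparation gives negligible product. The same control argues against a nonspecific effect of adding protein.

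Perhaps the product is misidentified, then. Spermine and thermospermine are isomers, so their monoacetyl derivatives have the same mass, and a little contaminating spermine could produce a misleading peak. That would worry me if we had only a trace of product. Here the thermospermine is pure and most of it has been converted, which a minor impurity cannot explain. Nor could material carried in on 1 µM protein supply hundreds of micromolar product.

Those amounts also settle whether this is catalysis. More than 500 µM product from 1 µM enzyme means over 500 turnovers per subunit, or still over 40 per site if the concentration refers to dodecamers. I know that polyamines can bind SpeG enzymes allosterically and influence their assembly, so dilution might cause a lag or lower the rate. That could hide activity, but it could hardly create this conversion, and the table does not ask for a rate. It also does not ask which nitrogen is acetylated or whether the bacterium ever meets this compound.

None of the alternatives survives, and I am very confident in the usual reading. The class should enter yes for thermospermine as an in vitro substrate under these conditions and move on without further experiments.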